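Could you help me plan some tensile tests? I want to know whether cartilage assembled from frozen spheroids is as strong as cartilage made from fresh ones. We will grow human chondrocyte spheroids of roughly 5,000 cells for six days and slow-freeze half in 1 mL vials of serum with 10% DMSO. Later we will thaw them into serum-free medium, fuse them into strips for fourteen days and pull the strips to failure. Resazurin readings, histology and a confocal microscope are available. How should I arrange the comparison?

Change the thaw before you design anything else. Spheroids placed directly in serum-free medium lose their surface cells while remaining fairly viable as a whole. They fuse into paler tissue crossed by persistent seams with little glycosaminoglycan, which probably mark entrapped dead cells. Your strips could fail along those seams, and you would charge an avoidable handling injury to freezing.

1. Prepare DMSO-free media with 90%, 50% and 10% fetal bovine serum. Warm these and your serum-free chondrogenic medium to 37 °C.

2. Thaw a vial at 37 °C and wash its contents in 10 mL of the 90% mixture to clear the DMSO.

3. Hold the spheroids in the 50% mixture for five minutes and in the 10% mixture for another five. Finish with a wash into chondrogenic medium. This sequence matters most, giving close to full viability and better matrix staining.

4. Take a sample for confocal live/dead imaging, with ethanol-killed spheroids as the dead control. Inspect the outer layer in particular, since that is what forms the joints.

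5. Use resazurin only as supporting information. Early activity often stays below the fresh level even after good washing, and the signal alone cannot separate fewer living cells from quieter ones.

6. Fuse both groups at 2% oxygen, with matching moulds and spheroid numbers. At 20%, even your never-frozen strips would have pale joints.

7. On day fourteen, section spare strips from each group and compare their joints with Alcian blue. Successful fusion alone tells you little, because damaged spheroids stick together too.

8. Pull the remaining strips, divide failure load by cross-sectional area, and note where each one breaks.

Good staining does not establish equal strength, so let the tensile data answer that question. Make your main comparison between never-frozen strips and strips from serum-washed spheroids.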